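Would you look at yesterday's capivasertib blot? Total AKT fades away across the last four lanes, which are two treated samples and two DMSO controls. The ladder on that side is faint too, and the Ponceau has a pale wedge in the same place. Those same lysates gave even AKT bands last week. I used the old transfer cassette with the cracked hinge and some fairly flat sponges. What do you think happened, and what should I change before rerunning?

This looks like uneven transfer from poor contact on one side of the sandwich. The pale Ponceau wedge and faint ladder show that less protein reached the membrane there, and the cracked hinge and flat sponges would explain why. Your lysates are very likely fine.

Rerun them with an intact cassette and fresh sponges, keeping your usual transfer settings. If you can't get new sponges, add filter paper until the stack closes snugly. Assemble it wet, roll out bubbles, and make sure buffer covers the whole gel.

Check the Ponceau before blocking, and continue only if it is even. Should the wedge return, try another tank and inspect the electrode wires. Don't quantify yesterday's blot, including any phospho-AKT from that membrane, because normalization won't reliably correct a local transfer failure.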